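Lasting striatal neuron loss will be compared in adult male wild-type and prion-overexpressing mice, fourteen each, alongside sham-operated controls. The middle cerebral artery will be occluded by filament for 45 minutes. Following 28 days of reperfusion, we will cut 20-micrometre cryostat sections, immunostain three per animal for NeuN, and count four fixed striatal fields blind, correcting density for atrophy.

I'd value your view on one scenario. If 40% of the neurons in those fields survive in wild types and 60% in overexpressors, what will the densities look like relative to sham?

Counting neurons per field works most simply in tissue that keeps its size, and a striatum 28 days after ischaemia does not. As debris is cleared and the tissue contracts, survivors pack together. If the sampled area shrank to 70% of normal, for example, 40% survival would give a raw density of about 57% of sham. Greater shrinkage in wild types would also narrow the genotype gap. Your atrophy correction addresses this, provided you multiply each animal's density by its ipsilateral-to-contralateral striatal area ratio. Uneven contraction will leave some error, but it would have to differ substantially between genotypes to erase a 1.5-fold effect.

The method also relies on NeuN marking the original survivors. Injured neurons can temporarily lose the antigen, but that is mainly an early problem and should have largely resolved by four weeks. Neurons born after the stroke can also become NeuN-positive, and prion protein could plausibly influence their production. However, most neuroblasts entering the striatum die before maturing, and they replace roughly a percent or less of the lost neurons. To create or hide your difference, they would need to supply about a fifth of the normal population in one genotype, which is far beyond what is likely.

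You should therefore see corrected densities of roughly 40% of sham in wild types and 60% in overexpressors, each relative to shams of the same genotype. That is about 1.5 times as many surviving neurons in overexpressors. Uncorrected densities will be higher in both groups and probably closer together.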